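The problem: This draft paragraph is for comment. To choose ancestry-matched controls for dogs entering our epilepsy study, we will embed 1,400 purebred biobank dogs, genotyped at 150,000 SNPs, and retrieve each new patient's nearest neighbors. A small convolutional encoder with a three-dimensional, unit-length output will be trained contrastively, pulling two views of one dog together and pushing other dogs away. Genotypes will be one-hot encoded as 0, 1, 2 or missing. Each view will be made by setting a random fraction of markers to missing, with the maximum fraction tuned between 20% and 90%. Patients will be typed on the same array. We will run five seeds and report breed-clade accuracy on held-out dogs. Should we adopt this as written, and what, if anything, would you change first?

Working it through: Contrastive training grew up largely on images, where cropping and recoloring make two views of one picture differ somewhat as two pictures of the same kind of object do. Learning to ignore those changes therefore groups similar objects. The question here is whether two masked views of one dog differ as two dogs of the same ancestry do.

They do not. Wherever both views retain a marker, they agree exactly, whereas a patient and a good control carry different calls at many thousands of markers. One-hot encoding also gives missingness its own channel, so every corruption is flagged and every visible genotype can be trusted. The encoder could therefore succeed by recognizing each training dog's particular calls, with little pressure to place an unseen dog of that breed nearby. With only 1,400 dogs, such memorization is a real risk.

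Heavier masking might seem to prevent this, but removing 90% still leaves 15,000 correct markers per view, and about 1,500 shared between views, ample to identify an individual. The small encoder and narrow output offer more protection, and breed differences are known to be strong, so breeds may well cluster anyway. The tuning, however, would never show how much accuracy was lost by omitting genotype disagreement.

Other objections carry less weight. Platform mismatch largely falls away because patients use the same array. A unit-length output in three dimensions has only two degrees of freedom, but that can accommodate separate clades, and crowding at that level would show in held-out accuracy. Pushing breed-mates apart is inherent in the loss, and becomes most harmful when they are easy to tell apart, which leads back to the views.

The paragraph should be adopted after changing the augmentation. In addition to masking, each view should have a random fraction of calls independently shifted by one allele to another valid genotype. That rate should be tuned on validation dogs, with zero included, before the planned held-out evaluation. Better placement of new patients seems likely, although the size of the gain is uncertain.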